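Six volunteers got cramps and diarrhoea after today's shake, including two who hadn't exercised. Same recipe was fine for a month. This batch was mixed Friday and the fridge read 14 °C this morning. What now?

Treat this as suspected food poisoning and stop serving the shake now. Bacteria can grow well at 14 °C, and illness in the non-exercisers points to the batch.

- Contact everyone who drank it today. Advise oral rehydration, no exercise and staying home until 48 hours after symptoms stop. Bloody stools, fever, severe pain, faintness, very little urine or inability to keep fluids down need urgent care. Anyone pregnant, elderly or immunocompromised should get medical advice even if well.
- Tell the principal investigator and study clinician now, pause the study, and report to your ethics committee and safety office. Ring environmental or public health today, as they can arrange stool and food testing.
- Keep the leftovers and ingredients sealed, labelled "do not consume" and in a working fridge away from food. Quarantine everything else from the faulty one.
- Record who drank how much, onset times, lot numbers, who mixed it and any temperature logs.

Check the weighing records too, since a mixing error or contaminated ingredient is the main alternative.

Restart only once cleared, with sanitised equipment, fresh ingredients, same-day mixing and a fridge verified at 4 °C or below with an alarmed logger. Don't try to rescue warm batches by reheating, because some toxins survive it. Flag today's data as affected, and rebook people once they've fully recovered.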